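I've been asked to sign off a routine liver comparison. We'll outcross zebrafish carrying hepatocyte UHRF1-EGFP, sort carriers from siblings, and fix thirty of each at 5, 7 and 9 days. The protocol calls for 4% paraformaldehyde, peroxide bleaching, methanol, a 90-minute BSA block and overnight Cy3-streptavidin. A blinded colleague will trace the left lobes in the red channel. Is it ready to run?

It looks even-handed, but we'd be recognising an organ by one of its normal properties while deliberately making it abnormal. Cells pushed far enough can shed their identifying features, and the most affected then disappear first. I remember that brain immune cells which develop without the actin regulator Arp2/3 can lose much of the surface marker used to sort them. Nobody knows why, but standard selection risks throwing them away.

Our identifying feature is hepatocyte biotin, which streptavidin binds. With UHRF1 overexpression, staining is present at day 5 and gone by day 7, while siblings keep theirs. My colleague would faithfully record tiny or absent livers where tissue still exists.

So it isn't ready, because the same stain won't measure the same thing in both groups. I'll remove the bleaching to protect EGFP, check that fluorescence survives processing, and photograph both channels. We'll trace day 5 carriers independently in each, excluding gut and yolk. If the area ratio stays close to one across small and large lobes, we'll use EGFP for carriers and Cy3 for siblings at all three ages. Later agreement is an assumption, so I'll reserve some older larvae for sections.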